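Delete part of a cotton promoter, watch its reporter dim, and you might announce an element needed for everyday expression. But the bacteria that deliver the reporter also switch on the seedling's wound genes, and the strains giving most signal do so most. Your element may simply respond to infection.

Now take yeast mutants unable to make the sugar trehalose. Sparse colonies after a stress seem to show what the stress killed. Yet these cells also die in the saline used to dilute them, probably from osmotic shock. In both cases, a step meant only to make measurement possible changes the organism being measured.

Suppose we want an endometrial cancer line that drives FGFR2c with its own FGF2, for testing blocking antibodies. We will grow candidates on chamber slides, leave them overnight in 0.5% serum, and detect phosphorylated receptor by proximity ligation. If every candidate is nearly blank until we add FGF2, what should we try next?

Before ordering more lines, ask what we did to these ones. Our counterpart to the infection and the saline is the night in low serum, and the property at risk is ligand production. If that falls, a useful line looks silent and gets discarded.

Starvation can indeed hide this loop, probably by depleting the cells' FGF2, while added FGF2 works beautifully. Other laboratories find FGF loops that survive starvation in other cell types, so test each candidate. Repeat with 16 hours in fresh 10% serum as the main arm and 0.5% alongside. Look for basal signal that disappears after 30 minutes in 300 nM infigratinib, an FGFR inhibitor. Then stain unstimulated wells from both arms for FGF2, and accept a starved negative only where the ligand has held up.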